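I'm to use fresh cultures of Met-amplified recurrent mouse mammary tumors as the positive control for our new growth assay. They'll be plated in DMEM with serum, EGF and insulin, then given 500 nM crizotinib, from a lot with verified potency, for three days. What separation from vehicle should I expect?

Degraded drug is the obvious fear, but the potency check covers that. What bothers me is expecting tissue behavior in surroundings stripped of tissue signals, where a target may have little to do. One antifungal seems inactive against Cryptococcus until carbon dioxide reaches body levels, possibly through membrane changes.

My absent signal could be HGF, the Met ligand that stroma provides. I might get two nearly flat curves and blame a sound assay.

Met-amplified cells can still need HGF to divide, even with those three supplements. Other groups' experience varies, so I'll find out for ours. I'll supply 250 ng/mL from the first plating, keep a small flask without, and compare drug with vehicle in both media. A dependent line should grow with HGF and lose that gain under crizotinib.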